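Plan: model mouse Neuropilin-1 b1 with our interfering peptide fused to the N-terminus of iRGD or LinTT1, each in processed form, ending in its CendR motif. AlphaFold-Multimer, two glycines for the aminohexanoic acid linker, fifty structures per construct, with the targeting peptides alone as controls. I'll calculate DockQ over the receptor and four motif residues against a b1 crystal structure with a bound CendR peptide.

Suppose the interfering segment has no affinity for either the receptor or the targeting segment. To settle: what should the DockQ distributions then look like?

I start with what is being scored, which is the receptor and four motif residues. The interfering segment can wander anywhere without lowering DockQ, provided the motif stays put. Because it is attached at the N-terminus, the C-terminal residue that anchors in b1 remains free.

Could the two glycines disturb docking? They span about the same distance as aminohexanoic acid and are flexible and uncharged, although they add an amide. To matter, they would have to pull the motif out of its groove or force the cargo into the receptor. They lie upstream of the scored residues, where the chain is leaving an exposed pocket, so I expect little effect.

Then I ask whether the tools suit this material. AlphaFold-Multimer was developed largely on natural protein complexes and benefits from sequence alignments, which a synthetic fusion mostly lacks. It can also pack a nonbinding segment against a surface, so a few models may be misplaced. But the targeting peptides alone also lack useful alignments, and recognition here rests on a short local motif in a preformed pocket, so I see no strong reason for a systematic penalty. DockQ was likewise designed for larger interfaces, and with four residues a few changed contacts move it noticeably. That adds scatter to fusions and controls alike. Processed iRGD also ends in lysine, so it may match an arginine-ended reference less well than LinTT1 does, with or without cargo.

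I therefore expect each fusion's DockQ distribution to largely overlap that of its own targeting peptide, with a similar median and similar best poses, and perhaps a few more low-scoring models. The iRGD and LinTT1 pairs need not match each other. That overlap would indicate that the cargo is compatible with the usual CendR pose, though it would not demonstrate equal binding affinity.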